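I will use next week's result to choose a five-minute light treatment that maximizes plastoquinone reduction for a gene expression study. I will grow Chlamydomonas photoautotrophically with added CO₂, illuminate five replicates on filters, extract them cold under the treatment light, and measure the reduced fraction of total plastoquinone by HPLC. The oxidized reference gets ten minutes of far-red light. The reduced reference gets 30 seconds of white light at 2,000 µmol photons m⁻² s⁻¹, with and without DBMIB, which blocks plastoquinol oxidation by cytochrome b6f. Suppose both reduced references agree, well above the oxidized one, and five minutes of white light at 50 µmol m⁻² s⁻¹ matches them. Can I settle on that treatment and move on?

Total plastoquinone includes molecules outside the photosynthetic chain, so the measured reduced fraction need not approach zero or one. The reduced references show how much of it can be reached in thirty seconds, and their agreement suggests that this portion is saturated. The treatment, however, runs for three hundred seconds. Calling the match a maximum assumes that no further plastoquinone becomes available in the extra time, which none of the controls tests.

Whether that assumption holds cannot be worked out from the design. Experimental evidence in Chlamydomonas, though limited, indicates that it can fail: several minutes of moderate light can push the reduced fraction well past a brief saturating reference, including one confirmed with DBMIB. Stored molecules are thought to trade places with those in the chain, but that mechanism is only inferred. A score of 100% on the reference scale is thus a value that other treatments may exceed.

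The treatment should not be adopted yet. Run it beside brighter and photosystem II-favoring treatments, all lasting five minutes, and select the highest uncapped reduced fraction of total plastoquinone. A higher value is quite likely, although its size will depend on the culture.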